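An immunologist would expect B cells with a strong early signal to respond well to the cytokine IL-13. I read that this can fail: a shortened receptor still triggers phosphorylation of the messenger STAT6 while suppressing later responses. More broadly, evidence that a process can begin overstates its chances of finishing.

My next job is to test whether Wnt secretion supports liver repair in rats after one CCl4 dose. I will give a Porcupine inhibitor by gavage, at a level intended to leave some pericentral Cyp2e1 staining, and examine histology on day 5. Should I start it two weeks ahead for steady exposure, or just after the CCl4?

Pretreatment would have me trusting Cyp2e1 as the immunologist trusts STAT6. The activating enzyme would be present, but the later event, necrosis, might never follow. Mice that lose endothelial Wnt secretion through Wls deletion before dosing can escape detectable injury while still staining for Cyp2e1, possibly because activation is too weak. If my rats did likewise, I might credit the drug with healing them.

I can only suspect this. Other mouse zonation mutants have reduced or unchanged injury, so no staining pattern will settle it.

I will give CCl4 first and the inhibitor afterwards, just as one induces Wls deletion afterwards in mice. I need vehicle controls, plus both treatments without CCl4. Since a drug may act faster than a deletion, I will pilot ALT/AST and necrosis on days 1 and 2, and delay the inhibitor further if initial injury differs.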